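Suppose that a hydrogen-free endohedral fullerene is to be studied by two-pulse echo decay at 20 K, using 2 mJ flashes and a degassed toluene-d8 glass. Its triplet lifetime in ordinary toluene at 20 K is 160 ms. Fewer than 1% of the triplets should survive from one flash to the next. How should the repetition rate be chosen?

Notice that the available lifetime is long, and belongs to another host. An observed decay rate is the sum of molecular and environmental terms, and the smaller the first, the more the second matters.

This sum is only about 6 s⁻¹. Ordinary toluene can contribute around 1 s⁻¹, probably by taking up energy in C–H vibrations. The 1.35 Hz calculated from 160 ms is thus likely to be too fast.

A deuterated glass can prolong the triplet even when the chromophore contains no hydrogen. As a provisional estimate, resting on little evidence, multiply the lifetime by 1.4 to get about 225 ms. Then f ≤ 1/[τ ln(100)] gives 0.96 Hz. Starting comfortably below this, at 0.6 Hz, record echo intensity against delay out to 1.2 s. Fit the slow, thermalized decay, and put that lifetime into the formula to obtain the working rate.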